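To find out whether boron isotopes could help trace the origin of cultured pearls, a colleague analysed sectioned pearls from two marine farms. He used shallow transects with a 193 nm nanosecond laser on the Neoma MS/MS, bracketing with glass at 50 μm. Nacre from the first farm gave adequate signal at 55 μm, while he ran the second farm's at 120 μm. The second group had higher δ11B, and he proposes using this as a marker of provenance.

The review found that farm and beam size changed together, so the marker is not yet established. With this laser and spectrometer, carbonate reads heavier when its beam is broader than the standard's. Anyone trained on older instruments or plasma-loading theory would expect it to read lighter. Shallow transects do not prevent the rise.

He should repeat the work as follows.

1. Start with a clean skimmer cone, and clean it between sessions, since build-up also shifts the ratios.

2. Set the beam on the nacre with the lowest boron. Precision better than 1‰ typically takes around 40 mV of 11B on 10^11 Ω amplifiers, and about 10 μg/g boron. Try 50–80 μm, 4.5 J/cm² and 12 Hz first.

3. Apply that beam to both farms' pearls and to the glass. This is the step that matters most. Diameters should differ by no more than 10 μm, with fluence, repetition rate and mode unchanged. Any enlargement must include the glass and be followed by a fresh accuracy check. Even if nacre ablates much faster than glass, he should leave the diameters equal rather than balance the mass removed.

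4. Measure the artefact on a day when shifts under 1‰ are resolvable. With the glass diameter held constant, run a homogeneous carbonate three times each with narrower, equal and broader beams. Plot bias(d) = δ11B(d) − δ11B(matched diameter) against the area ratio, (d/d_standard)². It should stay about level up to one and then increase. His second group sat at nearly six. Doing this with both spots and transects tests for down-hole effects.

5. Run secondary standards spanning the pearls' textures and B/Ca ratios. Measured minus accepted values should be zero within combined uncertainty, with no dependence on signal or B/Ca.

He should not rescue the old numbers with a borrowed slope. The trend has little independent confirmation, varies with material and mode, and needs retesting after changes of laser or tuning.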